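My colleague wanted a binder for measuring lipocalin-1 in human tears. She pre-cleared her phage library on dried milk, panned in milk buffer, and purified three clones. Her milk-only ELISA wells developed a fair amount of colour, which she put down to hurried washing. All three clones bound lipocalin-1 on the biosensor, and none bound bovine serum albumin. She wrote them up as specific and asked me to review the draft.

Testing albumin and trusting pre-clearing to deal with milk is common practice, but it leaves the most relevant cross-reaction unmeasured. Milk contains β-lactoglobulin, which has the same lipocalin fold as her target. Clones that recognise a blocker protein can survive both pre-clearing and panning in that blocker. One of hers could bind β-lactoglobulin as tightly as lipocalin-1 and still be negative on albumin. I recommended the following work.

First, she should list the proteins in every blocker she used and look for relatives by structure as well as sequence, since lipocalins often share little sequence.

Second, she should compare target and milk-only wells by phage ELISA for each round's saved pool. The colour she blamed on washing might come from cross-reactive clones.

Third, and most importantly, she should test purified bovine β-lactoglobulin, noting which preparation she uses.

Fourth, she should keep albumin as an unrelated protein encountered during selection, and give any spare channel to an unrelated protein with a charge similar to the target's.

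Fifth, she should titrate both lipocalins alike. Twofold steps from about 0.08 to 10 µM suit micromolar binders, with lower concentrations added if responses saturate. The unrelated controls need only the highest concentration.

Sixth, she should run the unselected scaffold across the panel to see whether any binding was there from the start.

Seventh, she should report Kd(β-lactoglobulin)/Kd(lipocalin-1) per clone, using one orientation and fitting model. A ratio near one means no preference, and a Kd above the highest concentration is approximate.

Binding to β-lactoglobulin with clean controls would suggest a shared epitope, whereas binding to unrelated proteins would suggest stickiness. Poor selectivity would justify another blocker, counter-selection with the purified homologue, and fresh measurements. I added that the evidence for depletion failure is limited and her clones may be fine, but the word "specific" should wait for these curves.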